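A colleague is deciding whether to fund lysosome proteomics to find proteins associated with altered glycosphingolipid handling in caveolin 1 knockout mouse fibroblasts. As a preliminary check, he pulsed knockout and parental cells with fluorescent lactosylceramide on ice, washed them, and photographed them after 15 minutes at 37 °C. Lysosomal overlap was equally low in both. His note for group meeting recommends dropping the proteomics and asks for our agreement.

A cold pulse with brief warming is standard, but it can miss this defect and wrongly end the project. Caveolae work slowly, and missorting emerges under prolonged lipid excess, which a longer chase cannot provide. He should load 5 µM albumin-complexed BODIPY-lactosylceramide continuously for 3 hours at 37 °C, wash, chase for 1 hour, and compare LysoTracker overlap live. His short assay remains a control that should match. Because laboratories report mixed outcomes, he should confirm a difference across several clones, then collect proteomics samples under those loading conditions if it holds.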